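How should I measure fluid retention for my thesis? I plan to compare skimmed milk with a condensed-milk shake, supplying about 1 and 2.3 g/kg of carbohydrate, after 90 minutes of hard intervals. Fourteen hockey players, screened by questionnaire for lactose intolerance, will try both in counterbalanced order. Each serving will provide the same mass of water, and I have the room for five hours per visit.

Best answer: People will worry that the thicker shake supplies less water, but you have matched that.

Think instead about the standard recipe you'll be offered, which subtracts urine from intake and calls the rest retained. Any catch-all quantity overstates its intended component when other things land in it. Protein pelleted from cell culture fluid, for instance, can suggest that a mutant forms virus-like particles when microscopy finds none, probably because shed membrane debris brings the protein down as well.

For you, water lost in stool would be the debris. A crossover won't cancel it if one drink causes more, and you could end up recommending the shake for water that went down the toilet.

After hard exercise, a concentrated milk drink can be malabsorbed even by people who pass your questionnaire. The extra stool can cancel or reverse a saving in urine, though the evidence is too thin to give a standard correction. Collect urine and weigh stools separately at every visit, entering zero when there is no bowel movement. Take stool water as 75–90% of its mass, and subtract it, urine, sweat and respiratory losses from water consumed. Use all five hours, since symptoms can peak at three to four, and ask about later diarrhoea. If the winner depends on the water percentage you choose, report the comparison as unresolved.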